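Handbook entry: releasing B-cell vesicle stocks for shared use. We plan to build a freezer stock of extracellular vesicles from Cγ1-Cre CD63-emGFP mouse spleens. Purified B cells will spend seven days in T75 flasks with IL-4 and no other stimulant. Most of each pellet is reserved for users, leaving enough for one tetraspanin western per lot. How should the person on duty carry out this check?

The usual practice is to probe for any one of CD9, CD81 and CD63, but this could wrongly fail our lots. With IL-4 alone, these cultures reliably show only CD9. All three are strong when lipopolysaccharide (LPS) is added as well.

1. Incubate cell-free medium beside the flasks, with the same 10% exosome-depleted serum, because serum may supply CD9.
2. Clear both media and spin at 118,000 × g for 70 minutes at 4 °C, so that background receives identical handling.
3. Load 10 µg of vesicle protein, non-reduced, beside blank pelleted from the same medium volume, to keep the comparison fair.
4. Probe for CD9 (Cell Signaling 98327S, 1:1000), the marker this condition reliably shows.
5. Make one initial pilot lot with all three antibodies and a control given 3 µg/mL LPS plus 10 ng/mL IL-4, to check the choice locally.
6. Hold any lot whose blank shows similar CD9, since the band cannot then qualify it. CD9 clearly above the blank supports release, though it does not exclude debris, so pass those lots without demanding CD81 or CD63.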